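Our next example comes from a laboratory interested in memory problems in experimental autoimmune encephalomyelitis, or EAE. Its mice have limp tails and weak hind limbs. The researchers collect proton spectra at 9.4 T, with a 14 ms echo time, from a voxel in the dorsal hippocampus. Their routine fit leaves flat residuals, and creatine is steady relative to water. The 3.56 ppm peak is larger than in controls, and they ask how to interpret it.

You may remember that this peak needs special handling in mouse lumbar spinal grey matter. Glycine is a major neurotransmitter there, and its singlet appears to outweigh the overlapping myo-inositol signal. In that tissue, you would include glycine from the outset and regard it as the likelier source of an increase.

Now look at where this voxel sits. The animals have spinal symptoms, but the spectrum comes from the hippocampus. In forebrain, glycine is much less abundant, and myo-inositol remains the default assignment. The clean residuals give us no reason to question it.

So we proceed in the ordinary way. Keep the routine sequence-matched fit, apply the normal linewidth and Cramér-Rao criteria, and compare myo-inositol/creatine between groups, with one value per mouse. We already know that the denominator is stable. There is no need to book extra scans to settle the assignment.

If the difference holds, report increased hippocampal myo-inositol, consistent with gliosis. As in any brain experiment, staining for astrocytes and microglia would confirm the cellular change.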